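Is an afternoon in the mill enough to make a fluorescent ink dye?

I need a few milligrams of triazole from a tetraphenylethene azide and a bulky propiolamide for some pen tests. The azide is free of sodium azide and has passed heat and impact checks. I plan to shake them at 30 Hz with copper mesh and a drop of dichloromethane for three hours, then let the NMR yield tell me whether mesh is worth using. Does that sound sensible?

That run will give you only around a tenth of the dye you could make, and you would probably throw out perfectly good mesh. Put in 1.0 equivalent of sodium ascorbate, which is 5.0 mg for every 0.025 mmol of alkyne. Odd as it seems with metallic copper, this about triples your pair's yield at three hours. Going on to eight hours then more than doubles it again. Allow 6–8 hours with the additive before forming any opinion of the mesh. As you want all the dye you can get, book the mill for eight.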